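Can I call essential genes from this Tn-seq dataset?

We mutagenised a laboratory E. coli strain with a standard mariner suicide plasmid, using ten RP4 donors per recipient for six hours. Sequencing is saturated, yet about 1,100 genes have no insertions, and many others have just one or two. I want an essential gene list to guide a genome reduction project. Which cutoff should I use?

No cutoff will rescue such sparse coverage, because many genes are empty by chance. Your mating may have caused the bottleneck. Standard suicide plasmids lack entry exclusion, allowing excess donors to mate with recipients repeatedly and kill them. Put RP4 trbK inside the transposon, with expression signals that work in the recipient. Compare both vectors at 1:1 and 10:1, counting total mutants and survival against a donor-free control. Rebuild using the most productive condition, check that trbK does not affect growth, and call essential genes once unique insertions are dense.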